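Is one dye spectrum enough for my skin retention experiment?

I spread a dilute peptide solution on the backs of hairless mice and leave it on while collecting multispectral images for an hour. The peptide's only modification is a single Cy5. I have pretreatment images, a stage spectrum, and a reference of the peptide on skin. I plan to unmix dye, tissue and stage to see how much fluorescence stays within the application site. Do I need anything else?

Best answer: Your three components are enough. A second probe spectrum becomes useful when a quenched probe is left on tissue, because its intact form can glow with a different spectrum and be mistaken for the activated form. Your peptide carries Cy5 and no quencher, so it has no such pair of states to separate.

Unmix each image with nonnegative weights for dye, that mouse's autofluorescence and the stage, keeping acquisition settings constant. Sum the dye component within the application site, subtract its pretreatment value, and plot the result against time.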